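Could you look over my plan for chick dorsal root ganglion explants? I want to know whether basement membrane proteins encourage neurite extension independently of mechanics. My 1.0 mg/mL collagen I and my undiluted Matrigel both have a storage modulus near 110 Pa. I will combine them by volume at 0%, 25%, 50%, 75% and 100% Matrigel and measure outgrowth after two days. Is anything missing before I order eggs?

Yes, you need the modulus of every blend. Expect G′ to hold at about 25% Matrigel but fall below both pure gels at 50% and 75%. Your blends contain only 0.75, 0.50 and 0.25 mg/mL collagen, and halving collagen cuts G′ roughly four- to eightfold. The Matrigel is too diluted to compensate and may disrupt fibril connections.

First, measure a dilution series of each stock and take the log-log slopes, a for collagen and b for Matrigel. Calculate the dilution-only baseline, G′(f) = Gc(1−f)^a + Ge·f^b, where f is the Matrigel fraction and Gc and Ge are the pure moduli.

Next, using one Matrigel lot, set each blend in triplicate on the rheometer for 30 minutes at 37 °C. Read G′ at 1 Hz and 1% strain. Values above baseline suggest reinforcement, and lower ones suggest interference. Compare fibrils with equally buffer-diluted collagen by confocal reflection.

The evidence for this pattern is narrow, so your dip may lie elsewhere. Wherever gels soften, outgrowth cannot be attributed to ligands alone. Fix the final collagen concentration using a stronger stock, then remeasure.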